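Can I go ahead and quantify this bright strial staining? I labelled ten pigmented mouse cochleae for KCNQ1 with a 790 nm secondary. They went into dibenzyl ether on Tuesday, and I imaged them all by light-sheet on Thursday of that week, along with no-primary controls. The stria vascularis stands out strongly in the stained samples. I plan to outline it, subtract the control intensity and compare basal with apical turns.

A bright stria can come from antibody binding or from prolonged storage in dibenzyl ether. After one to two weeks there, it develops nonspecific fluorescence at 647 and above all 790 nm, which can overwhelm labelling however stable the dye is. That is the reason to clear in batches or use ethyl cinnamate when facing a queue.

Yours spent two days in the solvent, comfortably inside the first week, so this concern does not apply. Go ahead: outline the stria, subtract the matching region's control value at identical settings, and compare turns.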